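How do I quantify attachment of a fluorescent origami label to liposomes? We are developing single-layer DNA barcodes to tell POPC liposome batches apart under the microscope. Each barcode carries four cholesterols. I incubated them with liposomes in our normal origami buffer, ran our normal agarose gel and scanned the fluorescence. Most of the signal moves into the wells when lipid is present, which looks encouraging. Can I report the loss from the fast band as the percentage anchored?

Most people keep 10–15 mM magnesium around to protect origami, but it also bridges DNA to zwitterionic lipids and can inflate that percentage. Salting the incubation may not help, since sodium disperses after loading while the running buffer supplies more magnesium.

Repeat the experiment with magnesium absent from barcodes, liposomes, gel and running buffer. Give the barcodes five 400 µL washes on a prerinsed 100 kDa filter with 50 mM HEPES, 500 mM NaCl, pH 7.6. That much salt can maintain the fold, but image them to be sure. Make fresh liposomes in this buffer and titrate up to 500 µM lipid against a fixed barcode concentration. Separate on 1.5% agarose in magnesium-free 0.5× TAE for 90 minutes at 65 V, with the tank in ice water.

Report 1 − I/I₀, where I is the fast band's intensity with lipid and I₀ is its intensity without. Experience differs between labs, and pure POPC needs verifying. Accept the number only if cholesterol-free barcodes remain unshifted at 500 µM while anchored ones form a clear band that shifts with dose.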